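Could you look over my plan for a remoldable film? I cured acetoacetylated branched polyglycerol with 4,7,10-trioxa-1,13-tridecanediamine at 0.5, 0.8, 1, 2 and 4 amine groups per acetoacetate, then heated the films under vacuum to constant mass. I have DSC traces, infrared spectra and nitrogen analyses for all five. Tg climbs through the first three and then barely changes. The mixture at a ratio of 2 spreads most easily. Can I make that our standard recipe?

Yes, you can read this as an ordinary plateau and choose the ratio that casts best.

Excess feed becomes a concern when a diamine attached at one end can close a favorable ring on its own enamine. With 1,3-diaminopropane, this probably gives a six-membered aminal that survives stripping and links no chains, so Tg peaks and falls. The ring has three more atoms than the spacer between the nitrogens. Your spacer has thirteen atoms, and a sixteen-membered ring is not a serious competitor. Your pendant amines should instead become crosslinks by transamination as the surplus diamine leaves.

Go ahead with the usual workup. Take each Tg at the same heating rate, plot it against feed ratio, and average the values in the level region. Confirm that enamine bands near 1649 and 1597 cm⁻¹ have replaced the ketoester bands at 1739 and 1714 cm⁻¹. Then cast a fresh batch at a ratio of 2, strip it to constant mass, and record its Tg and swelling as your reference values.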